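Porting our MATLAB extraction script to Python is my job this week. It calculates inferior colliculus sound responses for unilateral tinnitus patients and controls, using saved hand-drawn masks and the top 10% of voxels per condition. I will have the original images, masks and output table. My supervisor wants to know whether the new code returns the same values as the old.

The usual approach is to run one outline with one voxel rule, and its weakness is that a group difference may depend on those choices. With this kind of scan, a patient excess from hand-drawn masks and per-condition voxels can stop being significant with a template and a fixed set. If I were making a claim about tinnitus, I would change each choice in turn.

But I am only being asked whether two programs perform the same calculation. The old table is the target, and the original settings are the right ones for reaching it. A different mask would introduce discrepancies that say nothing about my code.

I'll load identical images and masks, preserve the baseline definition, and match how the old script rounds the voxel count and breaks ties. Then I'll compare every participant, side and condition against a small numerical tolerance set beforehand. For any mismatch, I'll inspect the selected voxels first, remembering that MATLAB counts from one and Python from zero. Once the values match under the original settings, I'll sign off the port.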